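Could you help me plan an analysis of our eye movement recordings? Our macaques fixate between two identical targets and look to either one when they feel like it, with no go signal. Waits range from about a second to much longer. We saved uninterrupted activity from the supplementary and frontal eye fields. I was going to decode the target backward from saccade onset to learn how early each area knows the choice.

Start by testing forward in time. Working backward selects only states that ended in saccades, and the slower area can appear to know first just because its activity lingers.

Place past-only windows on a regular grid through every fixation. Label each with the eventual target and with left, right or no saccade within several horizons. On held-out blocks at natural frequencies, measure the log-loss reduction over a model without neural activity, scoring target and timing separately. Compare areas on those scores, without regrouping by time until the saccade.

Next, cluster each area's activity and estimate state transitions at step Δt. Its relaxation time is −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. Simulate these transitions, letting an independent random gate release saccades from target-associated states at your observed rate. If the simulation reproduces your backward curve, that curve cannot establish early choice. Permuting labels would miss this.

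Your shorter waits may be comparable to the relaxation time, so real forecasting is possible. This approach has support only from simple models, so confirm it across sessions.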